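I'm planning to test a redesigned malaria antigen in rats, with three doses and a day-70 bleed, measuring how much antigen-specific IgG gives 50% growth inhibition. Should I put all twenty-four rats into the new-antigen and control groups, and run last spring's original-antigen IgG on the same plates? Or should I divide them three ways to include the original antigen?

Best answer: Your first option takes its reference from a single earlier run. Agreement within a run says little about what would change in another. Chemists see this when calculating the magnetic character of excited ring molecules: a method can pass its own diagnostic while a different method, for unsettled reasons, classifies the ring differently.

Shared plates are your reassuring diagnostic. They control the measurement, but the two antigens still come with different batches of rats. You could discard a good design or promote a poor one.

Divide them three ways. Identically vaccinated rabbit cohorts can differ two- to threefold in potency per microgram of specific IgG, and re-assaying doesn't remove the gap. Evidence is thin and the cause unknown, so in rats I only suspect it. Randomize, immunize concurrently, repeat the original regimen, and calculate the EC50 ratio from those animals alone. Keep last spring's samples separate. Departure from their own earlier values suggests drift or storage damage; if they hold steady yet differ from the fresh comparator, suspect cohort or lot.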